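When is an untreated sample really untreated? Rhinoceros stem cells receive the growth factor BMP4 twice on their way to becoming germ-cell precursors. Some do best when the second dose is omitted, possibly because the earlier exposure suffices. Omission is then no negative control.

A protein fitted with two neighbouring cysteines for crosslinking can likewise behave as though fixed in shape before any reagent is added, probably through a spontaneous disulfide bond. In each case, the intended work seems to have been done in advance.

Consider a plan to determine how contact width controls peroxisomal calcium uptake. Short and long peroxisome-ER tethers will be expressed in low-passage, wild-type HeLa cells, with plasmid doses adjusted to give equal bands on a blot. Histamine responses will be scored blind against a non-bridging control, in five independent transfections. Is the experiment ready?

The design treats its control as lacking what the constructs provide. When that assumption fails, the baseline is high and contrasts fade. Like the unplanned disulfide, the native tether ACBD5 has already made the connection, and the investigator could mistakenly decide that linker length is immaterial. Two constructs that both increase uptake in normal cells can differ in rescuing its depletion. Masking is probable, though the evidence is narrow.

The plan needs two changes. First, test all three constructs with control and ACBD5 siRNA, given 72 hours before imaging, and confirm depletion. Second, allow for a peculiarity of tethers: the linker can affect both arrival at peroxisomes and their clustering near the nucleus. Equal bands cannot isolate width, so compare cells matched for peroxisomal tether signal and peroxisome position.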